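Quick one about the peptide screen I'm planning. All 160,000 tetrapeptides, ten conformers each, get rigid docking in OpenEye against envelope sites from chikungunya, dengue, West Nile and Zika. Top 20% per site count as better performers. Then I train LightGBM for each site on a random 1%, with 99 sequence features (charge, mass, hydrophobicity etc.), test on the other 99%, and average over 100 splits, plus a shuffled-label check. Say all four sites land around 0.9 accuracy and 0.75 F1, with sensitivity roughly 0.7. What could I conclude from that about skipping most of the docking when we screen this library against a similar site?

Let's follow a good peptide through. First we reduce it to ten rigid conformers, which is sparse for a tetrapeptide, so its best pose may never be tried. That loss could be substantial for finding real binders, but full docking suffers it too, so it doesn't undermine the shortcut.

Next its score becomes a label, and we leave behind the difference between outstanding and barely top 20%. Then its sequence becomes descriptors, which may lose residue order. We train on 1,600 peptides, about 320 of them positive, and the held-out results already include the cost of those simplifications.

Now we count where everything lands. Of roughly 32,000 better performers, we keep 22,400 and lose 9,600. An F1 of 0.75 at that sensitivity implies precision near 0.8, so about 5,300 false positives come along. That fits 0.9 accuracy and is a fourfold enrichment. Could the lost 30% include our very best? Errors usually gather near the cutoff, so probably only a minority of them, and we can check recall of the top 1% from the existing scores.

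Finally, could the model be learning just size and hydrophobicity? Quite possibly, which would limit claims about site specificity, but it would still predict the docking.

So we can reasonably expect to skip about four-fifths of the docking at a similar site. We dock a fresh random 1%, retrain, and dock the roughly 17% predicted positive, recovering about 70% of the top class. Lowering the threshold buys more recall. That supports prioritising by docking score, while reusing a model without retraining, and actual binding, remain untested.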